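A fly driver construct is supposed to switch a gene on in chosen cells. I've been reading that its enhancer fragment can itself disrupt behaviour, possibly by mopping up regulatory proteins. Rebuilding it with another activator at another site reproduces the defect, since the fragment comes along. What I take from this is that a control must leave out whatever could be causing the error.

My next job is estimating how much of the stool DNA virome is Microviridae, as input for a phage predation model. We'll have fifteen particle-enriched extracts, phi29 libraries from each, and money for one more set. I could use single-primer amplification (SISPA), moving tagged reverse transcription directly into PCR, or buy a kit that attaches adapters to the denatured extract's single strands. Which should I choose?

Either looks like a fresh start, but a replacement that keeps the original's preference will only reproduce its mistake. Exchanging phi29 for reverse transcriptase resembles exchanging activators. The piece that comes along is random priming, which may favour already single-stranded genomes in both workflows. I could feed the model too many Microviridae while believing the number verified. Unlike the fly worker, I can't test the suspect component alone, so I need inputs of known composition.

Direct SISPA picks up Microviridae despite having no second-strand step, sometimes as overwhelmingly as phi29. Choosing it wouldn't reliably shrink their share or show whether it is real. I'll buy the kit, which accepts both genome types without preamplification. Other groups' findings on SISPA are mixed, so I'll also put a few extracts through all three routes with equal masses of single- and double-stranded spike-ins. An even-handed route should return about equal reads from each.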